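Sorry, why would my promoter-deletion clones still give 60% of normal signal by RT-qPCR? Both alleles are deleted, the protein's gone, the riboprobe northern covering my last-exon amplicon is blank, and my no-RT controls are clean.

Your qPCR is most likely detecting RNA from the opposite strand, often the 3′ end of a convergent neighbouring gene overlapping your last exon. Random or oligo-dT priming copies both strands, whereas your riboprobe sees only the sense transcript, so the knockout is probably fine.

Check the locus against stranded RNA-seq tracks, then run separate gene-specific RT reactions on wild-type and deleted cells. Your forward primer copies antisense RNA, and your reverse primer copies sense. Use a thermostable enzyme at about 55°C and include a no-primer reaction, because self-priming can blur the distinction. Signal that persists mainly with the forward primer confirms antisense transcription.

If it is sense RNA, sequence the product to look for an expressed pseudogene or paralogue, which would call for more specific primers. If it really comes from your locus, consider upstream readthrough or cryptic starts, whose mixed lengths can be hard to see on a northern. Amplicons along the gene, followed by 5′ RACE if needed, will locate the source.

For routine validation, switch to an assay spanning an upstream exon junction outside any overlap. Order those primers now, since losing that signal, together with your protein and northern results, is enough to get on with using the clones.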